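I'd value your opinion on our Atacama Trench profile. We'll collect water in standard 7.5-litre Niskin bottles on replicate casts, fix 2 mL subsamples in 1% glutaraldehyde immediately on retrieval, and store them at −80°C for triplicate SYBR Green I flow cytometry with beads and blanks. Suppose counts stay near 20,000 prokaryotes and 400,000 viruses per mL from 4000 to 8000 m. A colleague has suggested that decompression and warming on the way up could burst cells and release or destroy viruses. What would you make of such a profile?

I picture the trip first: a pressure drop of roughly 400 to 800 atmospheres over one to three hours, with some warming near the surface. That can certainly alter activity and kill pressure-adapted organisms. But SYBR counting only needs particles to remain intact and hold their nucleic acid. Water expands just a few percent on that ascent, and these cells are not supersaturated with gas, so I would not expect widespread bursting. Virus capsids are generally robust too, and several litres of cold water warm slowly.

Could lysis supply the viruses? At a rough 20 to 50 particles per burst, producing even half of the 400,000 would take 4,000 to 10,000 cells per mL, all already full of mature virions. That is a fifth to a half of the counted population, whereas I would expect only a few percent at most to be so late in infection. Induced prophages would need time to replicate, and a few cold hours followed by immediate fixation allow little of that.

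I also ask whether losses could flatten a real gradient. To hide a doubling towards 8000 m, recovery would have to halve over that interval, and do so for cells and viruses alike, despite their very different structures. Some fragile cells may be lost, but such a close cancellation seems unlikely. Fixation and freezing losses should be similar across depths, and the blanks let me check that background is not setting a floor.

I would take the profile at face value: prokaryote and virus abundances are roughly uniform from 4000 to 8000 m, with about 20 virus-like particles per cell, all plausible for deep water. I would report them as flow-cytometric counts from decompressed samples. Pressure-retaining samplers would matter for activity or virus production rates, but I would not require them for this conclusion.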